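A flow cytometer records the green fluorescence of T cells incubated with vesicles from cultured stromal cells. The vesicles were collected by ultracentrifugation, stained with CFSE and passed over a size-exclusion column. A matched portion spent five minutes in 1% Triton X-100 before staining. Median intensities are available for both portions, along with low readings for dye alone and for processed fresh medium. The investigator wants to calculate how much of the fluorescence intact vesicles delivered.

Start from what reaches the detector. CFSE marks protein amines, and the column collects large objects of any kind. Approximately, then,

U = B + V + A,

where U is the untreated reading, B is the dye-only background, V comes from vesicles and A from co-pelleted aggregates. After detergent,

T = B + sV + A′,

where s is the surviving share of vesicle signal and A′ comes from aggregates that persist or newly form. The percentage remaining is therefore

R = 100 × (T − B) / (U − B) = 100 × (sV + A′) / (V + A).

Treating T as a blank assumes that s and A′ both vanish. Low dye and medium readings establish neither, since those tubes never held cell-derived material. Either term can keep R near 100, and cytometry of the cells cannot separate them.

Hence, examine both eluates by particle counting, fluorescence and electron microscopy. Bilayers after treatment show that s exceeds zero, so pilot more detergent for longer. Fluorescent particles without bilayers implicate A′, so try gradient purification. Recheck either remedy, since neither is proven.

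Estimate R from equal eluate volumes across independent preparations. Small R supports detergent sensitivity. Large R neither establishes nor excludes vesicle uptake.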